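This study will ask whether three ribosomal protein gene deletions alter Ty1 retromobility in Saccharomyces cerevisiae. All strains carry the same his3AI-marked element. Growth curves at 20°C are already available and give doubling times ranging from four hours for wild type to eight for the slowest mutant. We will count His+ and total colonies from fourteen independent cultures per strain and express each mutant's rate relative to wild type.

Only cultures harvested in mid-exponential phase and plated without outgrowth will enter the analysis. His+ frequency declines as cells double during regrowth, and early stationary phase can depress apparent rates roughly sixfold, not necessarily equally across strains.

Each culture will grow at 20°C from 5,000 cells/mL to a measured 10⁷ cells/mL, provided its growth curve is still exponential there. Harvest days will therefore differ. We will verify about eleven doublings using log2(final/initial viable density) and report fluctuation estimates as apparent rates, alongside harvest phase and doublings.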